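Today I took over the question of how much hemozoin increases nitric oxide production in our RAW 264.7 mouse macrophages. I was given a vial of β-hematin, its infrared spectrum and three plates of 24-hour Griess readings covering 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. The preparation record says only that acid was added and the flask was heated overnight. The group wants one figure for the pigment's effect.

Dividing by the IFNγ-only wells is easy, but what did we weigh out? The record mentions neither stirring nor addition rate, and the spectrum establishes only chemical identity. This could be aggregated nanocrystalline material. If so, I would anticipate about a tripling at the top dose where parasite-sized crystals would give a doubling. That expectation has only one mouse line behind it, and ours may differ.

So I will image the powder by scanning electron microscopy, looking for uniform 0.8–1.0 µm crystals, and check its Cu Kα pattern. After allowing for instrumental broadening, (031) and (131) half-maximum widths around 0.3° are right, while 0.8° means nanocrystals. If it fails, I will start again with stirred hemin, propionic acid dripped in over 20 minutes to about pH 4, and 18 unstirred hours at 70°C.

I must also resist calling the old figure an upper limit. Parasite-derived pigment may be more potent than acid-precipitated material, though the evidence is narrow and omits size. My next plate will carry the inherited powder, verified crystals and natural pigment at equal heme.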